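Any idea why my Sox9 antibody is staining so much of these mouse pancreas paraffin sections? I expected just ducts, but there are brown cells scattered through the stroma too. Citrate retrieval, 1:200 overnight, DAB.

My best bet is detection background, since Sox9 in normal pancreas should be nuclear and largely confined to ductal and centroacinar cells. Run a no-primary slide and a DAB-only slide.

1. If only the no-primary control stains, an anti-mouse secondary may be detecting IgG in plasma cells. Use a rabbit primary with an anti-rabbit HRP polymer, which also avoids endogenous biotin.
2. If both stain, suspect blood cell peroxidase. Quench with fresh 3% hydrogen peroxide for 10 to 15 minutes.
3. If both are clean and your stromal staining is cytoplasmic, titrate the primary from 1:500 to 1:2,000.

Crisp nuclei that survive dilution may be real, either tiny ductules or, in injured tissue, metaplastic cells or activated fibroblasts. A CK19 co-stain will identify the ductal ones.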